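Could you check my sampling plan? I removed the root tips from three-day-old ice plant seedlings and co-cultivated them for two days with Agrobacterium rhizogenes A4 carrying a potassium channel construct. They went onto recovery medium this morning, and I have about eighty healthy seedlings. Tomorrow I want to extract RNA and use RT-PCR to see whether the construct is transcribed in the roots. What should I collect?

Most people would collect the roots, and here that is right. That choice fails with A. tumefaciens EHA105, which gives expression mainly in ice plant cotyledons even when the root is cut. You used A. rhizogenes A4, which gives early expression in roots too. Cut, blot and freeze the roots tomorrow, since expression fades within about a week. Run a plant reference transcript, a no-RT control and a plasmid control. The evidence for A4 is limited, but you can confirm it by staining a parallel batch given intron-containing GUS.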